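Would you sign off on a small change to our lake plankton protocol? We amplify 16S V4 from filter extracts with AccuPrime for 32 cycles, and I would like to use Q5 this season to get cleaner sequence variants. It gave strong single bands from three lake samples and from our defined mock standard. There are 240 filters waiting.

Keep AccuPrime until you have compared chimera formation directly. Despite its higher fidelity, Q5 may produce several times more chimeras, which look normal on a gel. Software misses many of them, while denoising clears most base errors.

Enzyme rankings rest on little evidence, so sequence your mock and lake extracts with both at 32 cycles and fewer. Score the percentage of mock reads lying at least three bases nearer to any two-parent chimera of the references than to every intact reference. Switch only if that score, denoised errors and yield together justify it.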